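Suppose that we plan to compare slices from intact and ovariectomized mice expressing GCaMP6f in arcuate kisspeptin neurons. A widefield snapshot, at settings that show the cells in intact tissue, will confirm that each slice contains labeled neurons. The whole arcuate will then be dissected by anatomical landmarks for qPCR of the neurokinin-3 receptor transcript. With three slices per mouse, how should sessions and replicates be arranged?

Two physiological states will be viewed at settings chosen for one. This causes trouble when a shifted baseline pushes the signal beyond the detector's range, and the answer depends on the lost values. Gonadectomy can indeed make these neurons severalfold brighter at rest, enough for stimulated responses to saturate a camera set for intact tissue.

Here, though, the image answers only whether labeled cells are present. The dimmer group is already visible, and a saturated patch still counts as present. Landmarks guide the cut and qPCR supplies the numbers, so extra brightness cannot alter the comparison.

Keep the snapshot settings and use the customary design. Include both groups in each session, keep the time from slicing to freezing constant, and pool each animal's three pieces. Balance the groups across plates, average technical replicates, and count each mouse once.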